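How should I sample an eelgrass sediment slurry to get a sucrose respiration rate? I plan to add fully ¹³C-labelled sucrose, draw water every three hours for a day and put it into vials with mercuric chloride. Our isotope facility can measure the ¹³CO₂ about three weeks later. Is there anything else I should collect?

Collect a frozen partner for every vial, including time zero. Poisoned water from such slurries sometimes shows signs of ongoing metabolism, and any ¹³CO₂ made during those weeks would inflate your rate.

From each 5 ml, immediately freeze 2 ml at −20 °C for sucrose measurement by gas chromatography–mass spectrometry. Seal 3 ml under nitrogen with 50 µl of saturated mercuric chloride, confirming dosing and mixing. This cross-check has been used, though never compared with poisoning alone, and it can miss failures. Discard and report vials whose inorganic ¹³C above background exceeds twelve times the molar sucrose loss by more than measurement error.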